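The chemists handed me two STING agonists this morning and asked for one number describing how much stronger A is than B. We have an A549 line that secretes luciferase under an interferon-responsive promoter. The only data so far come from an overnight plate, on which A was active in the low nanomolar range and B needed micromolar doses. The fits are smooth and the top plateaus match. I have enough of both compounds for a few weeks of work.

My first impulse is to repeat the plate and divide the EC50s. But the medium holds reporter built up since dosing. If one compound acts slowly, its curve may still be sliding left when the other has almost stopped. An early harvest would flatter the fast compound and a late harvest the slow one, possibly changing my answer by more than an order of magnitude. Repeating the same endpoint would never show me that.

So the essential job is to collect whole curves at more than one time. I'll start with 8 and 24 hours, keeping seeding, medium and solvent identical, on at least three separate days. Each dilution series needs room for a 100-fold drop in EC50. I also need the 8-hour signal to define a bottom and a top, or I can't trust that fit.

For each day, I'll work out R(t) = EC50_B(t) / EC50_A(t), along with each compound's shift, S = EC50(8 h) / EC50(24 h). Between harvests, R changes by the factor S_A / S_B. A one-sample t-test of the daily log(S_A / S_B) values against zero will tell me whether that change is consistent. If it is, I'll add harvests to find out whether R flattens.

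Next comes onset. I'll follow STING phosphorylation, divided by a loading control, at 0, 0.5, 1, 2, 4 and 6 hours. To make the doses equally effective, I'll use each compound's 24-hour EC80 and record that choice. If A lags, I still won't know why. It will be far more dilute than B and might simply bind or build up in cells slowly.

The chemists get one number, valid for the tested window, only if the shifts are alike. Otherwise they get a ratio for each harvest, with none singled out as correct. Meanwhile, I'll warn them that the overnight gap may not hold at other times.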